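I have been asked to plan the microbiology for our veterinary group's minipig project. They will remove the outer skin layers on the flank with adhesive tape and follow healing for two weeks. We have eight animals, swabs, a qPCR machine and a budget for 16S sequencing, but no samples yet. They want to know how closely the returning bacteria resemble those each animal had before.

The usual approach would be to swab the surface, strip it, and swab the fresh wound as a deep baseline. But bacteria live mainly in the outer layers, so that second swab may hold little except contaminants. Every later sample would then look falsely far from recovery. The surface alone won't do either, since returning communities can resemble the deeper stratum corneum.

I therefore need to choose reference depth and injury depth separately. On the human upper buttock, bacterial DNA becomes undetectable at about 15 strips, so 10 suits the reference and 15 the wound. Results vary between labs even in people, and I must check whether any of this holds in pigs.

1. I will pilot our tape and pressure, measuring 16S load by qPCR after 0, 5, 10 and 15 strips and extending the series if needed. The deepest level reliably above blanks becomes my deep reference. This choice matters most.
2. On day 0, I will mark three patches of about 2 cm² on one flank and strip them 0, 5 and 10 times, adjusted to the pilot.
3. I will immediately sample each once, using about 50 firm strokes of a moistened swab. Separate patches keep earlier swabs from removing bacteria or mixing layers.
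4. On the other flank, I will wound four unswabbed patches with 15 strips each, again adjusted to the pilot. I will sample a new one on days 1, 3, 7 and 14, along with intact skin to track drift.
5. I will process air-exposed swabs alongside everything, confirm that each baseline exceeds them, and check any pre-amplification for distortion.
6. I will report weighted UniFrac distances from each follow-up to that animal's own surface and deep baselines.

I should also warn the group that a return to the surface composition may take longer than two weeks.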